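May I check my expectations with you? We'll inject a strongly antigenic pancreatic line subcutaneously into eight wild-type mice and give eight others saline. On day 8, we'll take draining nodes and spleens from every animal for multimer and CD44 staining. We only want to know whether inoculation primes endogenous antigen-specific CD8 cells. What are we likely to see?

You are provoking a response that can destroy its own trigger, which causes trouble whenever the measurement requires that trigger to survive. Studies of established antigenic tumors lose mice to early CD8 rejection, hence the practice of giving 200 µg of anti-CD8 once at inoculation and waiting about three weeks.

Some of your grafts may well be on their way to rejection too. But you collect lymphoid tissue from everyone, and a mouse that is clearing its graft still answers your question. Depletion would remove the very event you want to detect.

Expect more CD44-high, multimer-positive CD8 cells than in the saline group, with variation between animals. Go ahead with immunity intact, and include all eight inoculated mice whether or not you can feel a tumor.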